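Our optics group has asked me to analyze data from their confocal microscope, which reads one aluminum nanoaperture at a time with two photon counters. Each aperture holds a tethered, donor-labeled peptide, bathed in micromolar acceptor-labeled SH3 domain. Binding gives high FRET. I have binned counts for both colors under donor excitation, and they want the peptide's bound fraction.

I should score each bin as A × (D − D0)², using corrected acceptor and donor counts, with D0 the median of that peptide's unbound donor plateau. After excluding donor blinks and bleaching, I'll set one threshold per trace, above its near-zero baseline, and count higher bins as bound. These apertures act as zero-mode waveguides, whatever the detector. Protein stuck inside adds acceptor counts without lowering the donor, so thresholding efficiency would report false binding. The score's error rate is unknown, so I'll verify that events show opposing steps.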